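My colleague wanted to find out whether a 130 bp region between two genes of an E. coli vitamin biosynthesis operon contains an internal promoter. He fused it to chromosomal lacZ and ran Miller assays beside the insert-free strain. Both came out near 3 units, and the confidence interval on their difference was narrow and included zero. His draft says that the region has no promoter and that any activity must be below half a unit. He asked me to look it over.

Most people would start as he did, by testing the fusion against the insert-free strain. That works for strong signals, but here it supports neither of his claims. His interval describes promoter activity plus whatever the insertion did to background. Adding 130 bp can lessen read-through, remove a junction promoter, or affect the stability or translation of the RNA. If background fell by a unit or two, a promoter of that strength would be invisible, despite being well above his stated limit. A narrower interval would not help.

The comparison he needs is with the same 130 bp carrying inactive promoters. I recommended the following work.

1. Locate possible −10 elements on both strands, preferably from start sites found by sequencing or primer extension.
2. Disable each sigma-70 candidate with a single change, such as A to T at −11. Keep the ends and length as they are, and avoid regulator sites. Check whether a divergent promoter shares the element and would also be lost.
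3. If two or more face lacZ, mutate them separately and all together. Use only the combined mutant as the baseline, because knocking out one can relieve interference with another.
4. Measure the original fusion, mutants and insert-free strain in parallel, using the same host background and medium.
5. Report the original mean minus the fully mutated mean. For independent cultures, add the squared standard errors and take the square root.

A reproducible decrease would establish activity even though the fusion never exceeds the insert-free strain. He should check it by transcribing both templates in vitro and looking for a product of the predicted size from the intact one only, bearing in mind that it could be scarce. Without a decrease, he can report no activity detected from the elements tested under his conditions.

How often inserts lower background is not well established, so I am not claiming that he has a promoter. Until he checks, the draft should read, "The fusion was indistinguishable from the insert-free control, and weak activity is unresolved."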